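A mouse researcher would naturally suppose that one soft food is as good as another. Yet pups separated from their mothers and weaned early are light and high in stress hormone on recovery gel, and nearly normal on moistened chow. The gel's shortage of protein and vitamins is possibly responsible.

A biochemist might likewise remove glucose so that fibroblasts build more labelled galactose into their lipids. Labelling reportedly falls instead, probably because these cells need glucose for power and raw materials. In each case, food is present but may be inadequate, and the readout partly reports the feeding regime.

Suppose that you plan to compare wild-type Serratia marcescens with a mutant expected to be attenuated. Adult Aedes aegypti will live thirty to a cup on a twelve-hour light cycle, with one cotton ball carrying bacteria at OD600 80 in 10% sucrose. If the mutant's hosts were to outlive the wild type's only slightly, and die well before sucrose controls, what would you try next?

Once more, subjects depend wholly on a ration chosen for the experimenter's purposes, so an unmet need could masquerade as the effect under study.

| Subject | Provided | Possibly lacking | Tempting conclusion |
|---|---|---|---|
| Pups | Gel | Protein, vitamins | Separation raises stress hormone |
| Fibroblasts | Galactose | Glucose | Synthesis is inherently slow |
| Mosquitoes | Bacterial sugar | Clean water | The mutant remains harmful |

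The match suggests inflated mortality, but establishes no mechanism. It also can't tell you that the error differs between strains. That rests on limited mosquito evidence: expect water to lengthen median survival by around three days with the wild type, against twelve with an attenuated mutant.

Before changing dose or mutant, therefore, repeat with a separate feeder of sterile water available throughout. Keep no-water cups from the same cohort for both strains and the control, and count gut bacteria at 24 to 48 hours and again later. Longer life at similar loads would point to water stress. If loads also fall, reduced exposure or clearance may explain the benefit.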